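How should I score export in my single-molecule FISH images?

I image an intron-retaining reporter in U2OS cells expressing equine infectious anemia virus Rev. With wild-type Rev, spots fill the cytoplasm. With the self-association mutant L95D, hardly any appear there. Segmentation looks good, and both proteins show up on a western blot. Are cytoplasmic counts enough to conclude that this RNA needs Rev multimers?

No. L95D also loses nuclear localization, so even an RNA that tolerates poor multimerization would give those images.

Repeat with an SV40 nuclear localization signal fused to L95D's C-terminus, which partly restores localization. Alternatively, use E109K, which localizes normally but is milder and can miss dependence. Stain for Rev, then count nuclear, cytoplasmic and total spots across Rev doses, alongside wild-type and no-Rev controls.

Look for a deficit clearly beyond that of a short Rev-dependent control. Longer RNAs tend to need multimerization more, so claim it only for the reporter you imaged.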